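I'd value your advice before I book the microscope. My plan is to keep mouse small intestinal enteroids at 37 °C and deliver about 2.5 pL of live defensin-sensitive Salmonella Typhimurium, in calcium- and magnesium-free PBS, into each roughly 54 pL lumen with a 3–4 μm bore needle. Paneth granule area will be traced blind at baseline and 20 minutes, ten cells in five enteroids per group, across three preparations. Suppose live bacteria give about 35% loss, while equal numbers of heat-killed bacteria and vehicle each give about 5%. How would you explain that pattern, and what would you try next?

I'd first ask whether the delivery could cause this. Calcium- and magnesium-free PBS can loosen junctions, but your injection dilutes luminal ions by only about 5%, and the medium still supplies calcium. Your vehicle group shares the buffer, puncture and stretch, so together they account for only about 5% loss.

Heating matters more to the interpretation, because besides killing bacteria it denatures proteins, disassembles flagella and can release LPS. The live suspension may also accumulate secreted products while waiting in the needle. Either could contribute to the difference without viability itself being sensed.

Finally, 2.5 pL holds only two or three bacteria at 10⁹ per mL, and heated cells can clump. Unequal delivery would have to be severe to erase a response, but counting bacteria in expelled droplets is an easy check.

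I'd read your pattern as Paneth secretion triggered by something live bacteria do or carry that heating destroys, with heat-stable components insufficient at that luminal dose. Next, I'd compare washed live bacteria with UV-killed bacteria and a cell-free filtrate, to separate viability, intact surface structures and soluble products. Then try invasion-defective and non-flagellated mutants, and use time-lapse imaging with a membrane-impermeant dye to confirm that intact cells discharge granules into the lumen.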